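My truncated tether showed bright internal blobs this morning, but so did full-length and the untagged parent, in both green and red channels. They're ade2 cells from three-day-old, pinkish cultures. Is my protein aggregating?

Almost certainly not, at least on this evidence. The untagged parent has the same blobs, so they aren't coming from your tag. When ade2 cells run short of adenine, they accumulate a red pigment in the vacuole that fluoresces in both green and red channels, and three-day-old pink cultures are just where you'd expect it. Dead cells in old cultures also glow broadly, though usually throughout the cell.

Regrow all three strains in synthetic medium with extra adenine, about 100 mg/l. Start from a fresh colony and dilute enough that they stay in log phase overnight, because the existing pigment takes several divisions to dilute out. Image at an OD600 of about 0.4 to 0.6, using identical exposure and display settings, with the untagged parent defining background. If you want confirmation today, the blobs should coincide with vacuoles in DIC or with blue CMAC staining. Avoid FM4-64 here, as it overlaps with the pigment.

Aggregation is only worth pursuing if the fresh cells show puncta that are specific to the truncation, appear only in the tag's channel and lie outside the vacuole. In that case, compare its expression with full-length and check for colocalisation with Hsp104. If the background remains a nuisance, restoring ADE2 removes the pigment for good.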